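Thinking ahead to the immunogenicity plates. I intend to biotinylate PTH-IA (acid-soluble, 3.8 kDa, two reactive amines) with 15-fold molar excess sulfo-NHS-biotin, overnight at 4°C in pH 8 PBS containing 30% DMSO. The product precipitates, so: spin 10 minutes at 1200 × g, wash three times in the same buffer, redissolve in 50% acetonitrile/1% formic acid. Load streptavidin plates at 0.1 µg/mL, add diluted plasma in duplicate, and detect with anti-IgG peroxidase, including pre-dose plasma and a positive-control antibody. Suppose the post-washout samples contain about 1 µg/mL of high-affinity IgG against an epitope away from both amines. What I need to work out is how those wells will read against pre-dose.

I picture the peptide first spending a night at pH 8 while its two amines are acylated. It loses positive charge, gains biotin and comes out of solution. That could leave some molecules incompletely labelled, but one biotin is enough for capture, and the epitope lies away from both sites. Cold DMSO at this pH is unlikely to damage much of it.

Next it sits in a pellet surrounded by leftover reagent, by now largely hydrolysed, and I wonder whether that free biotin could follow it and occupy the streptavidin. The leftovers are soluble in this buffer, so they leave with the supernatant. Even if each separation left a tenth behind, the first spin and three washes would reduce a roughly 13-fold excess to about a thousandth of a biotin per peptide. At 0.1 µg/mL, or 26 nM, a 100 µL well receives about 2.6 pmol of peptide, within the capacity of typical plates. Carryover would need to be around a thousand times greater to compete seriously.

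Then the peptide meets acidic acetonitrile, which should redissolve it, and is heavily diluted for loading. Could it aggregate again and hide its epitope? At 26 nM there is little drive to do so, and once captured it is tethered in place. A peptide this short has little stable structure to lose, and the solvent and acid are diluted to insignificance. Even a severalfold loss during the spins should leave ample antigen.

I therefore expect the post-washout wells to read clearly above pre-dose. At an illustrative 1:100 dilution, they contain about 10 ng/mL of high-affinity IgG, which peroxidase detection normally picks up comfortably, and washout means little drug remains to compete. Pre-dose wells should show only the ordinary plasma background, and the positive control should confirm that the coating worked.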